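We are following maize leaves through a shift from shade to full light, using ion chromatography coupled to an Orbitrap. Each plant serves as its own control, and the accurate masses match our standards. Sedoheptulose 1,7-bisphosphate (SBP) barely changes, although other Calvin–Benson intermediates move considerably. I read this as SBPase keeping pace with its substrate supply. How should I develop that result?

First find out whether a static background is hiding the response. In maize, as in cassava, much apparent SBP stays unlabelled in ¹³CO₂. Accurate mass and standards cannot exclude an inactive pool or a co-eluting isomer, and pairing samples leaves fold changes compressed.

Label parallel leaves for up to an hour at each steady light level. Once SBP plateaus and its neighbours are well labelled, estimate active SBP as total × (1 − unlabelled fraction), correcting for natural abundance. Compare those amounts. If labelling is impossible, keep only conclusions that hold without SBP.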